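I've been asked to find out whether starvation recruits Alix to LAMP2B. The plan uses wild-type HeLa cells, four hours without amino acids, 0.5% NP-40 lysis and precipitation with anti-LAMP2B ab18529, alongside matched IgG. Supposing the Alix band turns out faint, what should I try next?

Sticky beads are the usual fear, but the IgG lane will reveal those. I'm less comfortable about relying on one antibody to pick a protein out from its near relatives. Any relative that comes along brings its own partners, and scaling up strengthens those borrowed bands too.

These cells also make LAMP2A, which associates with Alix and CD63. If starvation changed that association, I could report recruitment to the wrong isoform.

It happens that ab18529 can precipitate substantial LAMP2A, probably by cross-reaction, though the evidence comes from one cell line. So before adding more lysate, I'll blot the fed and starved eluates with anti-LAMP2A ab18528. If LAMP2A is there, I'll repeat both conditions in cells with exon 9A disrupted, confirming that LAMP2B and Alix remain in the input. Alix that belongs to LAMP2B should persist in those pulldowns and vanish from ones made without LAMP2B. Only then will I work on brightening the band.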